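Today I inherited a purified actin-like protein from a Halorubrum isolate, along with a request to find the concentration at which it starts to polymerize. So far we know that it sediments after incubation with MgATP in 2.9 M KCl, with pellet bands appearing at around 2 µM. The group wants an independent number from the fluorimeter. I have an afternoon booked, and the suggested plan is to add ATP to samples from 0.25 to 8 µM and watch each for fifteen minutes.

That plan could give me an afternoon of flat lines. Muscle actin responds within minutes, but a haloarchaeal actin that sediments may give no right-angle scattering even after hours. Crowding can make it detectable, probably by bundling small filaments.

First I will try 8 µM protein with and without 17.6% PEG 8000, starting from nucleotide-free buffer and adding 3 mM MgATP. Each condition gets ADP and protein-free controls. That PEG level rests on a single protein, so I will adjust it until ATP stands out while ADP stays near background, and drop it if the plain sample scatters well. I must also watch for KCl crystals.

The full series can then sit in tubes for three hours at 37 °C before I read it at 90° and 315 nm, rereading some later to confirm a plateau. After subtracting PEG blanks, I will fit intensity against total protein C as I = b + m·max(0, C − Cc). Crowding can move the critical concentration, Cc, so I will report it beside the PEG-free pelleting estimate and call both apparent.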